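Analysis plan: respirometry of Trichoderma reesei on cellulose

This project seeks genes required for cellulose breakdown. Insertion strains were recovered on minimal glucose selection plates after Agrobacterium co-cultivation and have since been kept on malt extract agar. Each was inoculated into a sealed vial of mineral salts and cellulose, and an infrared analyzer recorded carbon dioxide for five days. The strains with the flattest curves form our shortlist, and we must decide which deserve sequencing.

First, test whether each shortlisted strain can grow alone on minimal glucose medium. Purify it from one spore on rich agar, exclude bacteria, and spot equal numbers of washed spores on rich, antibiotic-free selection, and cellulose media. Keep strains apart and compare them with the parent after a week.

A strain unable to make an essential nutrient gives a flat curve even with intact cellulase genes. It can survive the original selection, possibly fed by neighboring hyphae and bacteria, although that mechanism is unproven. Shortlisting the lowest 2% could concentrate such auxotrophs up to fiftyfold.

Treat good growth only on rich agar as candidate auxotrophy, and weakness everywhere as a general defect. Test other sole carbon sources to reveal broader utilization defects. Confirm candidates with pooled and then single amino acids, vitamins and nucleobases, and try ammonium in place of any nitrate. Repeat the respirometry with the rescuing supplement, measuring growth as well.

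Report each class, prioritize cellulose-specific failures for sequencing, and verify genes by complementation.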